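How far does the word "specific" travel? Two biosensors sold on their ability to report the signalling protein Gs also respond when its relatives Gq/11 are active. With a receptor that engages both, Gs gets too much credit unless Gq/11 is blocked.

Likewise, the marker O4 ordinarily identifies cells of the myelin-forming oligodendrocyte lineage. In rat fat cells undergoing reprogramming, one factor induces it without full conversion, so success is overcounted. Both labels admit more than their reputations suggest.

Exercise.

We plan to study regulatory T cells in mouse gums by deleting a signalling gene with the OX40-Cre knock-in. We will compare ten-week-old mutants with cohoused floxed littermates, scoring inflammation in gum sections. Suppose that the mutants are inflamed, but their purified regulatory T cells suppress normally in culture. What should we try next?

Solution. One driver defines the altered cells, in a tissue where its reach is unmapped. OX40-Cre corresponds to the sensor or marker, and gum epithelium could be the unintended responder. More suppression assays might therefore chase a T cell defect that doesn't exist. No inhibitor can undo a deletion, so we must separate the tissues by genotype.

This driver recombines extensively in healthy epidermis and hair follicles, making intact mice combined T cell and keratinocyte knockouts. For gums, that is grounds for suspicion only. Examine gum sections from healthy Cre-reporter mice, and measure deletion in sorted epithelial cells. If they recombine, put mutant or control marrow into irradiated Cre-negative hosts (Rag-deficient, so that surviving host regulatory T cells cannot mask a defect), and wild-type marrow into mutant and control hosts. Wait eight to twelve weeks and confirm chimerism. Inflammation caused by deletion in T cells should follow the donor's genotype.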